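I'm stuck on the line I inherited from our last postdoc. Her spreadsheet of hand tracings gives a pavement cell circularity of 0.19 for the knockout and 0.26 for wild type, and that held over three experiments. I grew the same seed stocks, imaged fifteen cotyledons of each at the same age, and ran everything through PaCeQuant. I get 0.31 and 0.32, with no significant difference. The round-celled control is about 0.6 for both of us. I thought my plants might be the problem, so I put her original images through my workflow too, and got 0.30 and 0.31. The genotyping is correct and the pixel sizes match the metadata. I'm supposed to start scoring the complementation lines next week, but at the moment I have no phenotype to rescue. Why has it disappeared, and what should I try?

The difference is being lost in the measurement, since her own images lose it in your workflow. My best bet is that PaCeQuant is dropping, splitting or diluting the large, highly lobed cells that carry the phenotype. That pulls the knockout toward wild type however many cotyledons you image. The round control wouldn't reveal that, because its outlines are easy.

The quickest test is to overlay your outlines on her images, note which complete cells were missed in each genotype, and compare about 20 cells per genotype with her tracings, including the most lobed. If her outlines are lost, retrace them blind. Compare area and perimeter separately, and calculate circularity as 4π × area/perimeter² for both.

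- If matched cells agree, you are measuring different populations. Failed segmentation, size limits and border exclusion can remove big cells, while small stomatal lineage cells that she probably skipped raise the mean. Check the upper size limit, apply one lower cutoff to both genotypes, and tile larger fields if needed. Hand trace any cells still missed.
- If cells are split at necks or lose lobes, segmentation is making them rounder. At constant area, a perimeter just 20% shorter turns 0.19 into 0.30. Project only the epidermal slices, or use SurfCut, then correct the outlines and give them to PaCeQuant for measurement only.
- If your outlines follow the walls and hers are jagged or exaggerated, her perimeters are inflated. Remeasure both sets with identical light smoothing. Uniform hand jitter would mostly shift both genotypes, so it is unlikely to explain the whole gap.

Her result could also reflect unblinded cell choice, which can repeat across three experiments. To settle that, have someone code the raw images, pick ten cells per cotyledon using a fixed grid, whether or not PaCeQuant found them, and trace about eight cotyledons per genotype. Compare cotyledon means, and plot circularity against area, since bigger cells are usually more lobed.

If the difference returns, score the complementation lines by blind tracing until the automated workflow matches it, or an unrescued line could look rescued. If it doesn't return, check lobe number and solidity, confirming any difference in a fresh sowing before using it for rescue. Use the traced outlines for these too, since automated values describe only the detected cells. You can still collect next week's images, with knockout and wild type alongside.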